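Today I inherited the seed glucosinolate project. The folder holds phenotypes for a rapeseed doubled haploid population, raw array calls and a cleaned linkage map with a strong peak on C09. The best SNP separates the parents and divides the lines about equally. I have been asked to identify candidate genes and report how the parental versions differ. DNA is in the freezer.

Ordinarily I would amplify each candidate with C-specific primers and align the parental sequences, but that assumes each parent has something to amplify. My SNP cannot guarantee it. Where A sequence has replaced C, a probe may call the homoeologue as the second allele and still map correctly.

The revealing probes would have been cleaned away for missing data. I will put them back in chromosome order and see whether neighbours go blank together in one parent and the same half of the population. A few working markers among them would not reassure me. Scattered blanks would instead suggest poor DNA or probe mismatches. If there is a block, I will compare glucosinolates between lines with and without it.

I also need a PCR that works either way, so my primers will bind both homoeologues and span positions where they differ. Both parents should give bands. In the Sanger traces, paired peaks will mean both copies, and A alone will send me to long-read depth for confirmation. I cannot say how likely this is, but checking is cheap.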